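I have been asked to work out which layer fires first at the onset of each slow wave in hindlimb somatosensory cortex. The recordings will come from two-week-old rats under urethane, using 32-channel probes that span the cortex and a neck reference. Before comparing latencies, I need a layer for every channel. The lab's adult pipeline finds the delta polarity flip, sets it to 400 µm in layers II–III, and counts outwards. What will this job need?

My answer about which layer leads will be only as good as that anchor, and it is wrong for this age. In these pups, delta flips at about 750–900 µm, in IV–V. Pinning it to 400 µm would make every channel seem 350–500 µm too shallow, so early firing in the middle layers could be reported as a superficial onset. Scaling for a small brain would make the depths worse.

The flip is deep because excitation in the upper and middle layers adds little to juvenile delta. My own guess is that the middle-layer pathways are still developing.

I need dye tracks from two or three of our pups, in the same anaesthetic state as the rest. In each, I will measure from the pia to the dominant delta waves' sign change and read its layer from sections, allowing for shrinkage. Where the flip is indistinct, I can align on the main upper-layer gamma component, using 20–80 Hz filtering and independent component analysis, since its profile barely changes with age. I will replace the anchor before calculating any latencies.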